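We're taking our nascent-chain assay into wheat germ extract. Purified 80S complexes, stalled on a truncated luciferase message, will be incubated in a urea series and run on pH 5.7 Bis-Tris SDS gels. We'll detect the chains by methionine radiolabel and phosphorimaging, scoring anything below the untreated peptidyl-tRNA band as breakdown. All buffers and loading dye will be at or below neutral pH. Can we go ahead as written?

Hydrolysis of the bond between chain and tRNA is the familiar hazard, but you have avoided the alkaline conditions that promote it.

Your scoring rule, though, treats every gain in speed as a loss of material. That is unsafe when samples have been conditioned differently, because an unbroken molecule may run differently after such conditioning even in a denaturing gel. You might count intact luciferase peptidyl-tRNA as debris, and decide that plant complexes are unusually fragile.

In one nascent-protein system, peptidyl-tRNA is known to run faster on these gels after intermediate urea, while the same chain freed of its tRNA runs uniformly. Since the cause is unknown, I can only suspect that wheat germ complexes do likewise. Switching to phosphorimaging offers no protection, as it doesn't alter migration.

Settle it with a pilot. After the urea incubation, give part of every sample RNase A, and load digested and undigested series together. If the undigested band sags while the digests align at full length, the shift is tRNA-dependent and shouldn't be called breakdown or unfolding. In that case, drop the fixed cutoff and follow the intact band from lane to lane.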